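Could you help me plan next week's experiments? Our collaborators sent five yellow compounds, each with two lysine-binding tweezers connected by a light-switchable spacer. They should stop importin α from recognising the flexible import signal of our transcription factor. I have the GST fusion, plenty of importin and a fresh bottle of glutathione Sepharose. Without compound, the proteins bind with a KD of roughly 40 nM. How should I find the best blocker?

Move the comparison into solution, using fluorescence anisotropy. Such compounds can cling to glutathione Sepharose, making good blockers look inactive in pull-downs. Order a Cy5-labelled peptide spanning your signal. Incubate it at 50 nM with each compound at 20 µM, if soluble, before any importin is present, because your tight complex may not come apart afterwards. Titrate importin towards saturation, including peptide and compound in the titrant to avoid dilution. Fit a quadratic binding curve, and pick the compound that most reproducibly raises the apparent KD relative to a solvent-only titration.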